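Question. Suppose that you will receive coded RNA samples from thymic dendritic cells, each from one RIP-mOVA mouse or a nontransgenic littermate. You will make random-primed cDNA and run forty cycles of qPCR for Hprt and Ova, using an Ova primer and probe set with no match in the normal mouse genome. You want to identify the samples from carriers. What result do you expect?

Model answer. Cross-reaction with a mouse gene is the natural concern, but the assay has no endogenous match. The signal may nevertheless combine several molecules, which inflates any estimate of just one, much as weighing mixed histones overstates a dose of H3.

Standard cDNA captures antisense as well as sense RNA. That may explain why RIP-mOVA gives Ova signal in several antigen-presenting subsets, including dendritic cells, whereas RIP-OVAhi gives it only in mature medullary epithelium. Claims of restricted expression consequently need checking for each line and strand.

To mislead, however, the extra contributor must support a different answer from the target. Here the question is only who carries the transgene, and RNA from either strand proves that.

I expect Ova signal from carriers and none from their littermates, with Hprt amplifying in both. Run the ordinary assay with its usual controls, and assign the samples accordingly.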